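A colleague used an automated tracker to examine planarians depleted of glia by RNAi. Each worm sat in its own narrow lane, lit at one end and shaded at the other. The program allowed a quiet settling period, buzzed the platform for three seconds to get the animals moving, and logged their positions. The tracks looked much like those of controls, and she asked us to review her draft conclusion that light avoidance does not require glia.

The conclusion goes beyond what she tested. Worms lacking glia can navigate well when rested yet falter after prolonged stimulation, and a three-second buzz cannot be assumed to make the same demand.

She should log a five-minute baseline from the center of each lane, then move both groups into matched dishes of planarian water. These go on an orbital shaker for 20 minutes at 50 to 100 rpm, lit directly by an LED lamp 25 to 30 centimeters away. Spare controls should first show that they tolerate this and that the water does not warm. She must then reload the lanes promptly and disable the settling period, which might allow recovery.

Using every track, including those that never reach shade, she should take position each minute, with darker scored higher. The knockdowns' after-minus-before change, less the same change in controls, will be negative if stimulation exposes a deficit. Her model should account for worm and batch. Evidence for this approach is sparse, so she should verify it in her lanes alongside worms retested without stimulation.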